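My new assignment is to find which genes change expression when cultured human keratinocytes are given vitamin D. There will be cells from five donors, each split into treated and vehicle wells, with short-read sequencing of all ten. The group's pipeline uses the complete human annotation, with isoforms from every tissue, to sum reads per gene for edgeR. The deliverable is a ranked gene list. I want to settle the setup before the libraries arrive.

Many of those isoforms will be silent in keratinocytes, so does that matter? It would deserve a check if I were searching for splicing changes with rMATS. There, annotated isoforms become candidate events, and some significant calls can describe structures the cells never make. I would then compare full and expressed-only annotations and look at the junction reads.

But my unit is the gene. I am summing reads over its exons, without constructing inclusion and skipping paths, and calling a gene induced does not assert that any one of its isoforms is present. That leaves nothing for a junction audit to verify.

So I will count all ten libraries against the same annotation, with the right strand setting. I will filter low counts with filterByExpr, normalise by TMM, and look for outliers on an MDS plot. The design will include donor and treatment, since the wells are paired. After estimating dispersions, I will run the quasi-likelihood test and rank the genes, giving fold changes and FDR.

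I am keeping the pipeline and its complete annotation as they are.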